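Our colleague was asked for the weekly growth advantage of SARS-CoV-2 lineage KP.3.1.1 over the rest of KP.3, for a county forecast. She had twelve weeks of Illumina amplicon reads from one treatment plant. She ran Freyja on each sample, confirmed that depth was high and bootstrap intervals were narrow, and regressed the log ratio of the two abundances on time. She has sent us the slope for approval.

The slope should wait until the proportions are re-estimated. Freyja gives each lineage one barcode, but circulating genomes carry extra mutations, sometimes shared with a neighbor. The fit can therefore credit one relative with the other's abundance. Because this error changes with what circulates, it can tilt the slope either way. Neither of her checks detects it, since deeper or resampled reads still meet the same barcodes.

She should run WEPP with the reads, primer positions, reference genome and a complete, lineage-labeled mutation-annotated tree covering those weeks. It places reads on the tree, selects candidate genomes (haplotypes), and fits their proportions to the observed allele frequencies. Only afterward should she sum them into KP.3.1.1 and the remaining KP.3, including aliased descendants, and repeat the regression.

If indistinguishable haplotypes span both groups, she must pool them, and those samples cannot supply a ratio. Evidence for the method's advantage is still limited, so she should also simulate a series from real genomes in known proportions and check that she recovers its slope.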